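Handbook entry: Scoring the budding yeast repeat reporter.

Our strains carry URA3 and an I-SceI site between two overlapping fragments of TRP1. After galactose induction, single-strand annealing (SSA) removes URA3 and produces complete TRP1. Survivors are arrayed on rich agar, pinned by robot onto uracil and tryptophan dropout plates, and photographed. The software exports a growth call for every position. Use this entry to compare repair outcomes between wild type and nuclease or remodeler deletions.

1. Label Ura− Trp− positions as unassigned. A blank spot may hold a completed SSA product, so calling it end joining can create a false pathway switch.

2. Sequence the junction in at least 10–20 such clones per strain, taken from rich agar, with parental and Trp+ controls. This step matters most, because evidence for the error is thin and comes from a different reporter.

3. Call SSA when TRP1 is whole and the intervening DNA is absent. Require a sequenced junction for end joining. Failed reactions identify nothing and remain unresolved.

4. Compute SSA as (Ura− Trp+ + f × Ura− Trp−) / all survivors, where f is the SSA fraction of tested clones. Correct for uninduced background, and attach a binomial interval to f because the sample is small.

5. Run qPCR time courses for cutting, relative to an uncut locus, and for product, relative to each strain's late value. Read them together, since slow cutting also delays product.

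6. Record survival, timing and junction type separately, because slower repair can still be SSA.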